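The hexane layer poured off a tissue lipid extract holds more than unwanted fat. Some ceramides leave with it, increasingly so as the methanol beneath contains more water, while phospholipids stay. Analysing only the methanol misrepresents the tissue's lipids.

Likewise, in long migration assays, some cells cross a porous membrane and fall into the well below. Counting only those still attached can make a treatment that loosens them seem inactive. In each case, the property that decides what stays also distorts the measurement.

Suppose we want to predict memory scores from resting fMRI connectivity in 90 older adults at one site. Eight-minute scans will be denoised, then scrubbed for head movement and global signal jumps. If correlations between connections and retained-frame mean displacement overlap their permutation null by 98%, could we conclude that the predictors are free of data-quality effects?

Here too, a measure is taken after a selective discard, so it can miss differences between the original samples. Scrubbed frames correspond to the hexane and the fallen cells. Someone who loses many may show ordinary motion in the rest, yet have noisier or biased connectivity that a model could mistake for a memory signal.

The 98% would show only little widespread linear association with remaining motion. Connectivity could still depend on how many frames were lost. Before fitting the model:

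1. Record each person's scrubbed-frame count and proportion retained, which give equivalent tests at equal scan lengths.
2. Correlate these with every connection, aiming for over 95% null overlap.
3. If they fail, reconsider denoising, inspect participants and exclude extreme outliers.
4. Repeat all checks, including displacement, and report overlaps before and after exclusions.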